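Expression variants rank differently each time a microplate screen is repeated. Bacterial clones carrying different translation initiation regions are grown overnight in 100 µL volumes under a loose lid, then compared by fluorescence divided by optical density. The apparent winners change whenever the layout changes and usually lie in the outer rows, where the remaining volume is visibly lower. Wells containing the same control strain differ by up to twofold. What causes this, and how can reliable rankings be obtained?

This is an edge effect caused by evaporation. Outer wells lose water, changing growth, aeration and expression in ways that dividing by optical density cannot correct.

Fill the perimeter with 200 µL of water and grow 150 µL cultures in the inner 60 wells, under a breathable seal in a humidified shaker. Start from precultures diluted to equal density, with three randomised wells per clone and controls scattered throughout. Subtract medium blanks and autofluorescence, then compare at matched density in exponential phase, repeating on three days.

First run a plate containing only the control, aiming for variation below about 10% with no spatial pattern. A gradient without volume loss suggests uneven temperature, so prewarm plates and avoid stacking. If it persists, grow in deep-well blocks and transfer for reading.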